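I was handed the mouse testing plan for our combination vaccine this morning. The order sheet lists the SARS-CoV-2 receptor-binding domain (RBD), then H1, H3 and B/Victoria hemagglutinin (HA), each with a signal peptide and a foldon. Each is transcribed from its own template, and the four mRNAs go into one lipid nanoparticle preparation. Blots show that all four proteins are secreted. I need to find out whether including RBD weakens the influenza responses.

A hasty review would flag B HA for coming last and send us off to reclone for nothing. Position matters when antigens are fused into one protein chain. There, a domain ahead of B HA can lower hemagglutination inhibition (HAI) titers against B and sometimes its neighbor, even with foldons and long linkers. For such a chain, I would put B directly after the signal peptide and RBD at the C-terminus.

But I have four transcripts making four proteins. B HA already follows its own signal peptide, and its place on the sheet means nothing to the cell. I will keep the constructs and run the ordinary comparison.

One group will get the three HA mRNAs, and another will get the same HA doses plus RBD. After the boost, I will measure HAI against all three strains, along with RBD-binding IgG. For each strain, I will calculate d, the mean log2 titer with RBD minus the mean without it, and report the ratio 2^d with its confidence interval.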